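Can waiting make a defect look smaller? Natural killer cells in mixed blood cultures make less interferon after three days in low oxygen. By a week the difference reverses, probably because the well-oxygenated controls have divided and lost output.

Likewise, when an essential gene is deleted in mouse sperm precursors, the affected cells soon die. Later samples consist mainly of cells that escaped deletion, and understate the damage. In both cases, continuing change overwrites the early contrast.

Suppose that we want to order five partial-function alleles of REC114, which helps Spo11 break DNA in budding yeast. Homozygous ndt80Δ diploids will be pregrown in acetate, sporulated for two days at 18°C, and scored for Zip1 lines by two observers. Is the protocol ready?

This design also leaves time for differences to fade before anyone looks. The two-day arrest corresponds to the week in culture or the wait after deletion. Here, though, the mutants themselves may improve, so counting survivors would not expose the error. Severe alleles could pass as mild.

That is a suspicion for rec114, but it happens with spo11 hypomorphs. Long arrest restores synapsis in some and scarcely helps others, probably through unequal additional breakage, and so can distort their ranking. Make the comparison in NDT80 strains, harvested at each one's prophase peak, and match stages by scoring at least 100 Red1-positive nuclei. If arrest also flatters rec114 alleles, arrested counterparts should score higher.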